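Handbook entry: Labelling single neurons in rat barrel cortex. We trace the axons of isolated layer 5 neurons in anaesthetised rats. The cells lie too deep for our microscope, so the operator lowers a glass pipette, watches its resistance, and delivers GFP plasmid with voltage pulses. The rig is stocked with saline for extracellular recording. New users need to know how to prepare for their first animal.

Resistance reports contact with a cell, but cannot show whether that cell will express plasmid.

1. Dissolve the plasmid in potassium gluconate internal solution, because saline can give convincing contacts without any labelling.
2. Stop advancing when resistance is 8–10% above baseline, because the tip is already close enough.
3. Before electroporating a silent cell, evoke spikes with 2–5 ms pulses of 10–200 nA, because some contacts are not neurons.
4. Examine two or three brains before scaling up, because this advice rests on limited experience in mice.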